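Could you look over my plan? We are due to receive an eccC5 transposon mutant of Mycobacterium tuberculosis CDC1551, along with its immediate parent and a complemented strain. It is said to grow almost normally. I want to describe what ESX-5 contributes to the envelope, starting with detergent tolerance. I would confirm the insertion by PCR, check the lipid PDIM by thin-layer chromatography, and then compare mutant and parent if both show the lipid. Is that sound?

A quick comparison could blame ESX-5 for a defect elsewhere in the strain. Viable core mutants can make PDIM and still be hypersensitive to ampicillin plus clavulanic acid, even after complementation. The evidence is thin, but it comes from transposon mutants of your lineage. Recovering mutants in an essential gene favors suppressors, and one lipid cannot prove that the barrier is intact.

Keep your checks, and add these steps under your usual containment.

1. Verify that complementation restores ESX-5 secretion, for example of PE_PGRS proteins. Otherwise, failed rescue could simply mean a poor construct.
2. Grow the parent, mutant and complemented strain to an OD600 of 1.0, along with a known leaky control.
3. Spot 5 µl of each, undiluted and diluted 10-fold and 100-fold, on 7H10 with and without 30 µg/ml each of ampicillin and clavulanic acid. Use the drugs together, because the native beta-lactamase could otherwise mask a leak.
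4. Incubate triplicate plates. Read them only if the parent tolerates the drugs and the leaky control does not.

The complemented strain matters most. If it grows like the parent and only the mutant is hypersensitive, attribute the hypersensitivity to the mutation. If all three tolerate the drugs, confirm that eccC5 is really inactive. If the complemented strain is also hypersensitive, the background is defective.

The plates cannot identify that defect. An outer membrane leak is possible, as is altered beta-lactamase activity or peptidoglycan. If your argument needs a leak, measure ethidium bromide uptake by flow cytometry, starting from the M. marinum recipe of 20 µM for 60 minutes at room temperature. Uptake above the parent's supports a leak, while normal uptake leaves the cause open.

Go ahead with the detergent work if the complemented strain tolerates the drugs. If it does not, sequence or rebuild the mutant, and meanwhile credit eccC5 only with phenotypes that complementation reverses.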